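Thimerosal, a vaccine preservative, stays dissolved when samples are spun, and follows them onto the antibody assay plate. There it lowers the signal, possibly by damaging the coating antigen or antibody. Since low signal means more antigen in that format, a preservative-free standard can overstate potency. My takeaway is that standards cannot report interference they never encounter.

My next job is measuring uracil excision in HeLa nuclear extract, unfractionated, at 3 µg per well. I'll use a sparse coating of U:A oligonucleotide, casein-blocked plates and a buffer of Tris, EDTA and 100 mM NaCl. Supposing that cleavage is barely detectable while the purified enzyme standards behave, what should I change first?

My samples also bring ingredients that the standards lack, and these could hinder the reaction. My equivalent of thimerosal is probably DNA-binding protein sitting on the substrate. The error runs the other way, however: I would underestimate the enzyme. And a matched reference, the vaccine solution, wouldn't bring back missing cleavage.

With no competing DNA, this assay responds weakly to extract and worsens beyond about 0.5 µg, so loading more won't help. Competitor restores a proportional response. I'll add 1 µg/ml herring sperm DNA to samples and standards alike, starting with the first plate, then test 0.5 to 4 µg and choose a load where doubling the protein doubles the calculated activity.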